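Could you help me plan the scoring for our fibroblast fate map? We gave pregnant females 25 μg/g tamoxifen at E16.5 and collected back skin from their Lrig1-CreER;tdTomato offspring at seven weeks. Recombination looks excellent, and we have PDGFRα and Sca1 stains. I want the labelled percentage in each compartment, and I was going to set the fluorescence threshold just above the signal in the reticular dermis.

Set your threshold on uninduced skin instead, because yours would erase real label. Only sparse induction stays mainly within arrector pili and dermal papilla. With recombination as good as yours, expect a well-labelled dermal sheath, positive reticular fibroblasts and scattered Sca1+ cells in the adipocyte layer too.

For every mouse, report the percentage of PDGFRα+ cells carrying tdTomato in each compartment, separating sheath from the dermis between follicles. Keep animals with reticular label. Its usual amount is not well established, so let your own counts supply that figure.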